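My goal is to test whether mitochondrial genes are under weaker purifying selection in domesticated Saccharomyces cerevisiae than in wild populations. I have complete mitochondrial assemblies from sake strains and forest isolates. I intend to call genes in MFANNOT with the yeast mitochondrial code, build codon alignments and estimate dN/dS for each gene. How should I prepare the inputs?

Call the genes with `-g 4` instead. Under table 3, MFANNOT accepts upstream AUA triplets as starts, pulling noncoding DNA into your alignments, where it can distort dN/dS without creating internal stops. Table 4 avoids those starts and has identical stop codons.

Join the exons at the resulting coordinates and translate them yourself with table 3, since MFANNOT's table 4 proteins misread CUN and AUA. Use table 3 in your codon model as well. Before estimating rates, confirm that each alignment begins at the conserved AUG.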